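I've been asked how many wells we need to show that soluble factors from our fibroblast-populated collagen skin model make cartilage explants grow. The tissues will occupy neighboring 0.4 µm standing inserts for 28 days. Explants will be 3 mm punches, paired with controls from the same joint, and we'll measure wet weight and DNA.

Donor variation would be the usual worry, but pairing within joints handles that. What bothers me is trusting a barrier for a month beside cells that crawl. If any get across, they are weighed with the recipient, and replication only makes the error more precise.

Here, skin fibroblasts would add both mass and DNA, and I'd report cartilage growth driven from a distance. They can reach a neighboring 0.4 µm insert in about three weeks and coat its contents with cells and matrix. The route is unknown and other labs' results are mixed, so I need to check our setup before fixing a number.

I'll run a pilot with male source cells and female cartilage, adding wells with an empty second insert and spares to fix at days 14 and 21. At harvest I'll image before rinsing, then test each explant, surface included, for the Y marker, with skin model and unexposed cartilage as controls. That should reveal the fraction of wells with crossover. I'll then budget enough replicates to analyze the main run both with and without such wells.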